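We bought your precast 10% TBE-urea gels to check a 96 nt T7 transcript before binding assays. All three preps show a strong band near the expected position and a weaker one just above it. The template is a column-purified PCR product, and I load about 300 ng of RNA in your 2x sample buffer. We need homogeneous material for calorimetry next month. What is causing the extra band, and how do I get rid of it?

The likeliest cause is 3' extension by T7 polymerase, where the finished transcript folds back and primes on itself. T7 also adds one or two untemplated nucleotides, though these usually give a shoulder at this length. The other candidates are incomplete denaturation and a longer PCR product, which column cleanup would retain.

First, rerun 30 to 50 ng, heated in sample buffer at 95°C for three minutes and loaded promptly into freshly flushed wells. Stain with SYBR Gold. If the upper band's share drops sharply, it was structure or loading. Check the template on a native polyacrylamide gel too, and gel purify it if you see two products.

If the band persists with a clean template, shorten transcription to one or two hours and use less polymerase, since accumulated RNA drives extension. A reverse PCR primer with two 2'-O-methyl residues at its 5' end reduces untemplated additions.

For calorimetry, I'd purify the main band regardless, on a long preparative 8% urea gel. Locate it by brief UV shadowing, elute, precipitate and refold, allowing for losing about half. If the bands won't separate, a 3' HDV ribozyme gives a defined end, though it leaves a cyclic phosphate.

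Check for a single conformer on a native gel, then dialyze the RNA and match the ligand buffer to the dialysate to minimize dilution heats.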